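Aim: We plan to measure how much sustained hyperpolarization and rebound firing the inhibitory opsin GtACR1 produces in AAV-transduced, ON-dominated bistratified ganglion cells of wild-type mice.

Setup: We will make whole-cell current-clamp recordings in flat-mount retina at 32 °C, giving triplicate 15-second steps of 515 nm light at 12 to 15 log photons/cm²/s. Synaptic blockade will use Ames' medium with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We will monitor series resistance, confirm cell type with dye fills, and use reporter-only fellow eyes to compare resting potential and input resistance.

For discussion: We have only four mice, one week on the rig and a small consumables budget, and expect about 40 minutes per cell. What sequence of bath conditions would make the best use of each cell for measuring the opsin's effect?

Forty minutes would barely cover the familiar sequence of baseline, blockade and washout. Four intensities in triplicate, with a minute of recovery after each step, take 15 minutes per condition before any solution exchange. Washout is likely to be incomplete, and an unblocked series would mix opsin and photoreceptor responses while bleaching the retina. Neither helps us much.

The larger issue is whether the light response left under blockade belongs to GtACR1. Our retinas are wild type, and 515 nm at these intensities strongly drives rods and cones. L-AP4 should silence the ON pathway, but DNQX is competitive, and some transmission through OFF bipolar kainate receptors could survive the surge of glutamate at light offset, although results on such leakage differ between labs. Our cells are bistratified, so even though ON input dominates, residual OFF input could look just like rebound firing. Some bistratified cells also express melanopsin, whose slow depolarization would survive the blockers, erode the hyperpolarization and sustain firing after the step.

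Dye fills cannot exclude either effect, and comparing resting potential and input resistance in the fellow eyes says nothing about light responses. Those eyes can, however, test both possibilities without extra mice or drugs. We cannot say that the cocktail will leak, but we are confident that rebound would be ambiguous without that test.

Recording drift worries us less because we monitor series resistance. Since GtACR1 conducts chloride, our amplitudes will apply to the pipette chloride and starting voltage we use.

We will therefore use one bath condition, equilibrating in the full cocktail before patching, allowing five minutes after break-in, and running the ascending series with generous recovery and no washout. Our one precaution is to run that identical series in reporter-only cells, beginning with the first mouse. If they stay flat during and after the light, we continue unchanged. A brisk offset response would call for adding a kainate antagonist such as ACET in both groups, while a slow depolarization would restrict our opsin measurements to intensities below its threshold.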